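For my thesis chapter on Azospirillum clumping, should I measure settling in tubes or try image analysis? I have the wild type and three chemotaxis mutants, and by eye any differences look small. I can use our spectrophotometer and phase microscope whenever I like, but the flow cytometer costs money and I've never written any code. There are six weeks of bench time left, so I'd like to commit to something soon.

I'd commit to image analysis, using Fiji, which is free and needs no coding. Small, transient Azospirillum clumps may barely settle, and swimming differences can confound a tube assay. You can skip the cytometer.

1. Spend week one comparing all four strains at several times, since the mutants may differ mainly in when they clump. Start with shaken minimal malate medium at 28 to 30 °C, matching starting OD, volume and flask, because aeration strongly affects clumping.
2. Transfer samples gently with a cut tip, without washing or vortexing. Use a spacer under the coverslip and photograph after the same short delay, as oxygen falls quickly.
3. Take about ten fields per culture at preset positions with the 20× or 40× objective.
4. Threshold the images and run Analyze Particles. Report the fraction of total cell area in objects larger than about three single cells, checking a few images by eye. The macro recorder lets you repeat identical settings.
5. Collect five or six independent cultures per strain on different days during weeks two to four, treating each culture as one replicate. That leaves two weeks for repeats.

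If thresholding isn't reliable by the end of week one, count free and clumped cells manually with filenames blinded. Settling becomes the better choice if you get visible flocs, in which case compare upper layer OD after 30 minutes with that of a dispersed sample.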